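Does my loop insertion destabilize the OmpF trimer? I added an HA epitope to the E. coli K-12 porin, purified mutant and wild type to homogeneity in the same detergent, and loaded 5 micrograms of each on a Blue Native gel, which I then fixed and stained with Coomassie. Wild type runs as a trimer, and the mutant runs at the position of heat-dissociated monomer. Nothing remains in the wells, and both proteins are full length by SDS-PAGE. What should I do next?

Your reading is sound. A missing complex can mislead when detection relies on antibodies, which may bind one assembly state and miss another. You stained purified protein directly, so a substantial trimer population would be visible whatever its epitopes were doing. There is no need for antibody probing.

Repeat the gel with an independent preparation, keeping detergent and protein concentrations matched. Then report that the insertion impairs trimer formation or stability under these conditions, and show the heated sample beside it as your monomer reference.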